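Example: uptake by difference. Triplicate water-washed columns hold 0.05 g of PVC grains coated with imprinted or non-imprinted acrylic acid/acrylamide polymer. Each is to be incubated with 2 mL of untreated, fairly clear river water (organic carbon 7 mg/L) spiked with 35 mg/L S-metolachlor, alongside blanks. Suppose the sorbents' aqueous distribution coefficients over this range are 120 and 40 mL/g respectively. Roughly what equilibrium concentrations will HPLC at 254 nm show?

A mass balance gives the equilibrium concentration as C = C₀V/(V + Kd × m). For the imprinted sorbent, Kd × m is 120 × 0.05 = 6 mL, so 2/8 of the herbicide stays dissolved. For the non-imprinted sorbent it is 2 mL, so half stays dissolved.

River organic matter also absorbs at 254 nm, and if it were counted as herbicide, uptake would look too low. It would have to elute with S-metolachlor to do that, however. On a reversed-phase column, most humic material emerges early, well ahead of this fairly hydrophobic compound. There is only 7 mg/L of organic carbon, spread over many compounds, so very little should fall under the herbicide peak, and the blanks would reveal it. Substantial fouling is also unlikely, with just 14 µg of that carbon meeting 50 mg of sorbent.

The simple calculation holds. HPLC should show roughly 8.8 mg/L for the imprinted columns and 17.5 mg/L for the non-imprinted columns, corresponding to 75% and 50% uptake.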